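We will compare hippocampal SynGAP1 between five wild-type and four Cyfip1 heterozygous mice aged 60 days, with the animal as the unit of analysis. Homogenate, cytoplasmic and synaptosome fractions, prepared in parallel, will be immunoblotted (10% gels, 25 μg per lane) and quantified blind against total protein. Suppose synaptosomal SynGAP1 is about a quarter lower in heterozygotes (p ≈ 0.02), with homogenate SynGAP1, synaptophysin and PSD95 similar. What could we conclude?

Your blot measures SynGAP1 per unit of protein recovered in each fraction, so a poorer synaptosome preparation from heterozygotes could lower the signal. It would need roughly a quarter less synaptic material per microgram, though, and PSD95 and synaptophysin should then fall too. Their similarity argues against that explanation.

SynGAP1 could also partition differently during preparation, since its attachment to the postsynaptic density changes with activity and phosphorylation. However, parallel processing exposes both genotypes to the same losses. Producing this result with no difference in the living tissue would require a sizeable, genotype-specific release that spares PSD95. That is possible, but nothing here points to it, and it would itself suggest altered SynGAP1 association. A cytoplasmic increase would support redistribution, although a small one could be hard to detect.

You could conclude that 60-day-old Cyfip1 heterozygotes have about 25% less SynGAP1 in hippocampal synaptosomes, without a detectable change in total SynGAP1 or the two synaptic markers. The likeliest reading is reduced synaptic localisation or retention, rather than lower overall expression or wholesale synapse loss. Give the confidence interval, as the size is approximate, and leave the mechanism and any effect on Ras signalling open.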